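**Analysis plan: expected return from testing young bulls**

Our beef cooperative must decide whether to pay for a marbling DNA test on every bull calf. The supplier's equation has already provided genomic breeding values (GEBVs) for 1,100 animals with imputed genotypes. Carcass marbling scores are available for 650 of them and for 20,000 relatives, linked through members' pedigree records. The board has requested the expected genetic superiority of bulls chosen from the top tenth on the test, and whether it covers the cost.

**Rationale.** Projected gain is proportional to test accuracy, which we will estimate as the genetic correlation between GEBV and marbling. We will not assume that the GEBV is completely heritable, because errors in genotypes and pedigree produce variation unrelated to recorded kinship. At a heritability of 0.5, a model lacking a GEBV residual should understate the correlation by nearly a third, enough to reject a worthwhile test. Ignoring a positive residual covariance could instead favor a poor one.

**Data.** Records from the supplier's training animals will be excluded. Ungenotyped relatives will be retained, with pedigrees traced for three generations or more.

**Screening.** A single-trait model containing a mean, animal effect and residual will give GEBV heritability. A value clearly below one will trigger parentage, identity and imputation checks.

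**Main model.** Bivariate REML will combine that model with marbling = fixed effects + animal + residual. Genetic effects will have covariance G ⊗ A, with G unstructured and A the pedigree relationship matrix. Both residual variances will be estimated, as will their covariance, because 650 animals have both measurements. Starting values will be the single-trait variances and small covariances, with at least 5% of GEBV variance assigned to its residual. Positive definiteness will be the only constraint.

**Projection.** Accuracy will be r = cov(a,g)/√[var(a) × var(g)], where a and g denote additive effects on marbling and GEBV. Expected superiority is i × r × SD(a), with i = 1.755 for the top tenth. If the GEBV residual reflects genotype noise that will persist in routine testing, ranking will be less accurate, so we will also show this projection multiplied by the square root of GEBV heritability. Half a bull's superiority passes to his calves, and its value will be compared with testing costs.

**Sensitivity.** The expected biases are derived from theory, so we will also fit a model with the GEBV residual fixed near zero and no residual covariance. It will replace the main model only if that residual variance converges to zero unaided.

**Decision.** The board will receive accuracy and GEBV heritability with standard errors. If the interval for net return spans zero, we will recommend collecting more carcass records.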